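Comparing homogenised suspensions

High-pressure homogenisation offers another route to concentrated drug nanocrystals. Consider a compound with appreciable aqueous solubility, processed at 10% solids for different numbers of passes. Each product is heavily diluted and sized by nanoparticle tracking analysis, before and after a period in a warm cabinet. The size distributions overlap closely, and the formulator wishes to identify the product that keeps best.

Tracking individual particles does not guarantee seeing the important ones. Rare micron-sized needles settle or vanish from the tiny sampled volume, leaving the distribution apparently unchanged. Meanwhile, the most heavily processed product may be growing them fastest, since solubility rises as radius falls and heat hastens recrystallisation. Optical microscopy must therefore precede comparison. Undiluted suspension is viewed at 200× and 500×, initially and after ten days in closed vials at room temperature and 40 °C. Any product containing needles beyond 2 µm is eliminated, however constant its measured size.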